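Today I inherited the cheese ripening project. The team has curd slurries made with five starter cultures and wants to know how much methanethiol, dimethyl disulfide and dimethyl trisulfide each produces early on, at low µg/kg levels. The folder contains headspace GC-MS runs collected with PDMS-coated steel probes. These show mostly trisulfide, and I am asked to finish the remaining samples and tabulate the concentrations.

Sulfur peaks reflect the whole sampling device as well as the sample. Probes built on steel can lose the methanethiol signal and give excess trisulfide, so I cannot yet credit this pattern to the cultures. Oxidation on the core is only a hypothesis, but I know that switching to a carbon coating may leave me equally blind.

I will instead hang a thin-film SPME strip beside a single glass-jacketed PDMS stir bar, gaining both area and capacity. After conditioning, they go above 3 g of slurry with internal standard in a closed 20 mL vial. My starting point is 40 °C for 150 minutes, unstirred, followed by splitless desorption in a shared tube up to 240 °C.

Will that transfer to cheese? Support comes mainly from spiked fruit, and other labs do not all agree. I need to see a 10 µg/kg addition of methanethiol by itself, with no accompanying rise in disulfide or trisulfide. I will also try extraction times between one and three hours, calibrate in slurry, and then repeat the earlier samples.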